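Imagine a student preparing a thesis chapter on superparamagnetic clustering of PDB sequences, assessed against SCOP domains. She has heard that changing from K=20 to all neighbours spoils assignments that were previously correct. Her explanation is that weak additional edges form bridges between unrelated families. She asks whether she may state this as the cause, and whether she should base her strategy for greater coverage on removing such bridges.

She may state the effect, but can offer bridging only as a hypothesis. Most errors added by this rerun do occur in previously clustered sequences, and newcomers are mostly labelled correctly. Knowing where errors occur does not establish their cause, so bridge removal is an unproven remedy.

Staging improves PDB coverage and accuracy whichever explanation holds. She should cluster at K=2, freeze the leaves (clusters that melt without splitting into sizeable subclusters), and carry each leaf's most central member forward with the unassigned sequences, repeating at 6, 20, 64 and all neighbours.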